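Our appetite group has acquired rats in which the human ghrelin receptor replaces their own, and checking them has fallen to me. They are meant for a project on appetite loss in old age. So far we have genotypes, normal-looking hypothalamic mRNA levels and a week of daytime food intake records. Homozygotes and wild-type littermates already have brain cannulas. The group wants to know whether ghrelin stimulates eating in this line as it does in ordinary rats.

Above all, I must find the smallest dose that reliably makes the wild-type littermates eat, and compare the genotypes there. I'll locate it with a pilot in three- to fivefold steps. A dose picked to give a big meal could bring both groups to the same ceiling even if the human receptor needs far more hormone.

The agonist will be acylated rat ghrelin, because that is what the receptor meets in these animals. Alongside the pilot, I'll run concentration-response curves on cells expressing matched amounts of rat or human receptor, preferably reading G protein activation directly. If response = maximum × dose/(dose + ED50), a k-fold loss of potency shows best at √k times the wild-type half-maximal dose. A ninefold shift would therefore point me to about three times that ED50.

Each rat will get vehicle, the low dose and five times as much of the same ghrelin on separate days. The larger dose is my positive control, and it distinguishes a receptor that needs more ligand from one that cannot respond. Since I'm looking for increased eating, I'll inject during the light phase, when spontaneous intake is low, and fix the measurement window from the pilot. I'll normalize to each rat's baseline and test the genotype-by-dose interaction. A significant response in one group and none in the other would not establish a difference.

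If the knock-ins fall behind only at the low dose, I'll report reduced sensitivity. If neither dose works in them, I'll try a potent synthetic agonist and check that the receptor reaches the cell surface. Unresponsive littermates mean my low dose needs raising, and maximal eating at both doses in both groups means it needs lowering. I'll compare growth records too.

The support for this approach is narrow and comes from MC4R, so I can borrow its logic but must establish the ghrelin amounts myself.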